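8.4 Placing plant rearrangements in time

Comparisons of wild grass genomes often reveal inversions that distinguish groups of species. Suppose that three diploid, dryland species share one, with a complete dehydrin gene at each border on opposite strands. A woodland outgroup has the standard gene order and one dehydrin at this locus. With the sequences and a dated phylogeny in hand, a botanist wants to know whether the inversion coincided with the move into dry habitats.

Begin with the phylogeny. The inversion belongs on the branch between the dryland species' last common ancestor and their divergence from the nearest relatives lacking it. Those two dates form the working estimate, although a long-lived ancestral polymorphism may be older.

Dating the dehydrins seems more direct, but it assumes that repair of staggered breaks produced them along with the inversion. They could instead have arisen side by side, at any time after the woodland lineage departed, and been pulled apart much later. This route is too common to reject for requiring an extra step, and it can add millions of years to the apparent age. Evidence on its frequency is sparse and comes from flies, so examine each locus.

Align the borders with uninverted sequence and construct a gene family tree. Complete genes suggest prior duplication, and a tandem pair in a close uninverted grass strongly supports it. Copied intergenic DNA with gene fragments favors staggered breaks.

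Next compute T = K/(2r) from corrected synonymous divergence K and a per-lineage neutral rate r appropriate to grasses. Accept T for the inversion when structure favors staggered breaks and T fits the branch. Otherwise it is only an approximate maximum, which later gene conversion could invalidate.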